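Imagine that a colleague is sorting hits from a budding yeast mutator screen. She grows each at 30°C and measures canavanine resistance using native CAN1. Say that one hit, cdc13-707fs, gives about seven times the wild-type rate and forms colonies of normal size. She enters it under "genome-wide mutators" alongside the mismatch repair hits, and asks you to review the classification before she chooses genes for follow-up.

A reporter measures mutation where it sits, and native CAN1 sits 33 kb from the left telomere of chromosome V. In cdc13-707fs at 30°C, hypermutable single-stranded DNA reaches about 70 kb along that arm while growth stays normal. The increase drops to about fourfold at 50 kb and twofold at 70 kb, and disappears just beyond 90 kb. Her assay therefore cannot support a genome-wide label. She should classify the hit by moving the reporter.

1. Build matched mutant and wild-type strains with their only CAN1 at about 33, 50, 70 or just beyond 90 kb. At 33 kb, put the only ADE2 alongside it to reveal arm loss. At the inner sites, such loss removes the essential PCM1 gene and kills the cell.
2. Grow fresh thaws on YPD at 23°C for five days, then grow single colonies at 30°C for three days.
3. Spread dilutions of twelve or more colonies per strain on YPD and on arginine drop-out plates containing 60 mg/L canavanine and 4 mg/L adenine. Incubate at 23°C. Where ADE2 is linked, score white resistant colonies and leave out the red arm losses.
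4. Obtain each rate from μ = f/ln(Nμ), using mutant frequency f and cells per colony N. Compare mutant and wild-type medians at each position, with 95% confidence intervals.
5. Confirm single-strand exposure in strains whose sole LYS2 is at about 43 kb. Grow colonies overnight in YPD to 1–2 × 10^8 cells/ml, wash, and irradiate in water with 45 J/m² UV-C. Select on canavanine at 23°C and replica plate onto lysine drop-out medium. Double mutants should appear only in the capping mutant, out to about 70 kb, with sequence changes at pyrimidines of the unresected strand. Separately, delete REV3, which should abolish the spontaneous excess.

The comparison across positions decides the entry. She should reserve "genome-wide" for an increase that stays flat, and file one that fades inward as a local telomeric effect.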